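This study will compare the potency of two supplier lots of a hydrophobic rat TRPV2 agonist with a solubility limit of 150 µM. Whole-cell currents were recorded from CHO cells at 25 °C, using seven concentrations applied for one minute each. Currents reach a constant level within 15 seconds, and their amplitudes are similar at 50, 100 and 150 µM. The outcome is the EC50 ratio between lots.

We will fit the existing recordings directly. Heat priming followed by recording at 42 °C is warranted when a weak agonist gives small currents that fail to settle at room temperature. These currents are steady well before each application ends, so they need no heating.

For each cell, we will average the final ten seconds at each concentration c, subtract baseline, and fit I = Imax/[1 + (EC50/c)^h], leaving the Hill coefficient h free. The difference in mean log EC50 between lots will be back-transformed to a ratio with its confidence interval.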